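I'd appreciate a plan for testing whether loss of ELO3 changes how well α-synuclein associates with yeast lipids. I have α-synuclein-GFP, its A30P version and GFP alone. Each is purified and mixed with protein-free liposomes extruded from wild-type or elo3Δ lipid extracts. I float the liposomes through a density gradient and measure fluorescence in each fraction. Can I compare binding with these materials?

Yes, those will do. An extra control becomes necessary when α-synuclein is overexpressed in living cells with faulty sphingolipid synthesis. Such cells can mislocalize even inert GFP anchored to the plasma membrane, and be harmed by it, so that construct must be tested before claiming specificity. You are adding purified protein directly to liposomes. There is no delivery machinery to fail, and an ordinary binding comparison answers your question.

Match the liposome preparations for phospholipid concentration and vesicle size. Hold protein constant, titrate lipid, and process both extracts side by side. At each concentration, divide the fluorescence in the floating fractions by the total recovered.

Use GFP alone to measure carryover and sticking by the tag, and A30P as your weaker-binding reference. Include a gradient without liposomes to confirm that the protein stays at the bottom. Repeat with independently prepared extracts and compare the binding curves.

A reproducible shift means that the mutant's lipid mixture changes α-synuclein binding under your assay conditions, and you can report it that way.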